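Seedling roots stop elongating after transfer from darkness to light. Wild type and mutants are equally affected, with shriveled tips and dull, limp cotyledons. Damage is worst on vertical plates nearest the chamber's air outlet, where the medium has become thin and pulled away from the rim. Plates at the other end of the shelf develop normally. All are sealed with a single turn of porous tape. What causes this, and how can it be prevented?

The plates are drying out. Air from the outlet draws water through the porous tape, shrinking the medium and dehydrating the seedlings regardless of genotype. It probably starts at transfer because the plates lose their protective wrapping or box.

1. Move the racks away from the outlet, or shield them with a baffle or loosely covered clear box, leaving the vent itself unobstructed.
2. Use two or three turns of porous tape. If drying continues, add Parafilm along the bottom and sides, leaving the top porous so ethylene can escape.
3. Pour deeper plates, about 45 to 50 mL per 12 cm square, and store them bagged until use.
4. If the chamber allows it, lower the fan speed and set humidity to 60 to 70%.

To confirm the fix, weigh taped, unseeded plates at both ends of the shelf, with and without shielding, and reweigh after two days. Unshielded plates by the outlet should lose the most. If seedlings still suffer there once water loss is controlled, check for a warm spot with a temperature logger, and use the good end of the shelf meanwhile.

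Resow the affected experiments, since shriveled tips rarely recover and even the survivors will give unreliable measurements. Put wild type and mutants on the same plates, and rotate positions daily.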